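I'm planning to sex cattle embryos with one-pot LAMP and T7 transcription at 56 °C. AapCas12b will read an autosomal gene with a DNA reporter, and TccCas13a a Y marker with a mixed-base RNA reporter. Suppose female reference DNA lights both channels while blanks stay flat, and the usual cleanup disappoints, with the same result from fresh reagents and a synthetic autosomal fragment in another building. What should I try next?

Stray male DNA is the natural suspect, but it would hardly follow a synthetic fragment and fresh reagents to another building while missing every blank.

That leaves a signal that appears whenever the other detector in the tube is switched on. Enzymes sharing a solution have access to each other's substrates, and their outputs stay distinct only as far as their tastes do. A less selective one can generate both readouts unaided.

Here the autosomal gene activates AapCas12b, which can cleave mixed-base RNA as well as DNA. Every female embryo could then be called male. Labs disagree on whether this happens in a combined assay, so it needs a direct test.

Run abundant autosomal fragment in the complete mixture, in mixture lacking Cas13a, and in mixture lacking Cas12b, each beside a blank. If the Y signal survives without Cas13a but vanishes without Cas12b, change the reporter. AapCas12b spares poly(U), so read Y with HheCas13a and 1 µM poly(U), after screening primers and guides to verify a usable one-pot signal. TccCas13a would then be suitable only as an internal control. Accept the rebuilt assay when abundant autosomal target leaves the Y channel at baseline.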